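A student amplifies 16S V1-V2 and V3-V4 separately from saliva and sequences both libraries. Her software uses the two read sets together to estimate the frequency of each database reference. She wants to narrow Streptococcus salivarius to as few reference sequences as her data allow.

**Must using both regions give the narrowest answer?**

No. The software fits counts instead of intersecting lists, so PCR bias and sequencing errors can add references. A sizeable minority of species fare better with one region.

**What should she run?**

She should reconstruct the whole community from each region separately and from both, keeping settings identical.

**How should she choose?**

She should split every S. salivarius group's frequency equally among its members, normalize within the species to obtain p, and report exp(−Σ p ln p) for each run. The lowest value gives a provisional list that still needs checking.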